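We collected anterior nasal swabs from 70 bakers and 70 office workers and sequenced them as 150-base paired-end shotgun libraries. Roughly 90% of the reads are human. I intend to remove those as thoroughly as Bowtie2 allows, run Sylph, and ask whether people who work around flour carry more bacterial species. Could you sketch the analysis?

A nasal swab yields mostly human DNA, so scarce bacteria are detected from very few reads. Aggressive host removal accepts short matches and can take those reads too. Your species counts could fall by about two-thirds through that choice alone, so measure its effect before comparing occupations.

Keep the originals under controlled access. Filter them against T2T-CHM13 in two ways: default end-to-end alignment, and `--very-sensitive-local` with mates aligned independently. In each, retain pairs only when both mates survive. Run Sylph identically and calculate, per swab, richness loss = 1 − (sensitive count / default count). Compare Shannon diversity and evenness too. Bray-Curtis dissimilarity will give little warning, because the vanishing species contribute little abundance.

Then test bakers against office workers within each version, and report both results. A difference that appears under only one filter is not secure. Neither count is established as correct, since stricter filtering may also eliminate false species supported by leftover human reads. Deposit the sensitive version for privacy.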